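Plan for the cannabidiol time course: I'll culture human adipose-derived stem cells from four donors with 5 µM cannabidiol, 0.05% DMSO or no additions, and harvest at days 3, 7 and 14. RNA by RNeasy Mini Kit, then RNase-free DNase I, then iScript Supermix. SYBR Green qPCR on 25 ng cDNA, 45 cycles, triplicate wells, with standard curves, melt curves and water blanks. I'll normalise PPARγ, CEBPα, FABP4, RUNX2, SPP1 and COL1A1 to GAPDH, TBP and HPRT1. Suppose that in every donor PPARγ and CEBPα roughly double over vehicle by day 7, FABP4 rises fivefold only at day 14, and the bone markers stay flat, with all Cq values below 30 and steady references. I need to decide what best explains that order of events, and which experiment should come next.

Let's draw the sequence first. PPARγ and CEBPα reinforce each other's expression, and together they switch on genes of the maturing fat cell, including FABP4. Regulators rising by day 7 and their target rising by day 14 is the order we would expect from a slowly developing adipogenic programme.

Could the measurement manufacture that order? Residual genomic DNA might mask a small early FABP4 rise, but we have column purification, DNase treatment and Cq values below 30. Contamination would have to rival the transcript signal, which is unlikely, and a no-RT well would confirm that cheaply. Three steady references and a vehicle comparison at each harvest also make normalisation drift, solvent and time in culture poor explanations.

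The more useful question is whether we can infer direct PPARγ agonism. FABP4 is a sensitive PPARγ target, so a strong agonist acting on abundant receptor should raise it early. Our delay fits weak activation, initially scarce receptor or an indirect route, and these time points cannot separate them. Bulk RNA also cannot tell us whether all cells respond a little or a few respond strongly.

Our best explanation is therefore that cannabidiol modestly engages the normal adipogenic cascade, with no sign of an osteogenic response in these markers. Next we should test whether it needs PPARγ. In the same donors, we run vehicle and cannabidiol with and without an antagonist such as GW9662, replenished at each feed, and confirm with PPARγ knockdown. Rosiglitazone with and without the antagonist shows that the block works. We repeat the transcript measurements and add day 14 and day 21 lipid staining, FABP4 protein and cell counts. If blocking PPARγ removes the FABP4 rise and any lipid accumulation in healthy cells, we have shown dependence on it, though direct binding would need its own assay.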